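This guidance is for mapping ganglion cells and estimating acuity from cresyl violet-stained retinal whole-mounts of fish with thick vitreous. In the Picasso triggerfish, vitreous can be hardest to remove centrally along the retinal meridian, which overlaps the visual streak, the horizontal band of high cell density. Mounts with remnants can stain so weakly in places that counting is unreliable or impossible. Missed cells lower the apparent density by an amount that cannot be read from the counts. Acuity scales with the square root of peak density, so missing half the cells at the peak would lower it by about 30%.

The remnants probably keep the cells beneath them from staining well. They might also make a continuous streak look patchy, with a low peak, while peripheral counts look normal. However, sampling that misses a narrow peak, or undercounting of crowded cells, could equally spare the periphery. Whatever the cause, normal peripheral counts do not validate the streak.

Record any remnants and, before counting, compare staining along the meridian and at the expected peak with the periphery, treating faint areas as missing data. If staining is uneven or the streak looks broken, clear one retina especially thoroughly in a few fish, prepare its partner as usual, stain them together and count blind on the same grid. Faint, low-count patches that match remnants and vanish in the cleared retina point to vitreous.

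The first remedy to try is more thorough removal, especially along the central meridian, with replacement of faint mounts. Allow spare retinas for this.

One way to prepare the tissue is to fix overnight in 4% paraformaldehyde, then bleach the retina overnight at room temperature in 3% hydrogen peroxide in 0.1 mol/l phosphate-buffered saline. Mount it ganglion side up, dry it overnight in formalin vapour and stain in 0.1% cresyl violet. Count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size. When comparing maps, treat displaced amacrine cells alike, since a 0.76 correction alone lowers densities by about a quarter.

With other species or stains, inspect the staining anyway, as this is cheap, but run the paired comparison before sacrificing many more animals. Ordinary counting is appropriate for clean, evenly stained mounts, and patches that recur in them despite finer sampling and careful cell identification may be real. By default, report topography and acuity only from retinas that stain evenly across the streak and peak.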